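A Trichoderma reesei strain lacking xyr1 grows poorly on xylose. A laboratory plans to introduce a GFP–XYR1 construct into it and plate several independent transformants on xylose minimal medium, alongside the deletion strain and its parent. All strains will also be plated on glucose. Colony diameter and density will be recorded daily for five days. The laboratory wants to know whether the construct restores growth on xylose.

**1. For what kind of claim does breakdown of this fusion matter?**

It matters for claims about how much XYR1 is present or how long it lasts. During sophorose induction of germlings, non-denaturing extracts lose full-length GFP–XYR1 and gain bands the size of GFP, while the nuclei reportedly look bright. Anyone equating that brightness with intact factor needs a blot from the same time points, plus denaturing lysis to check whether extraction made the fragments.

**2. Is such a claim being made here?**

No. The measurement is growth, and neither fluorescence nor band strength enters the conclusion. If the transformants grow on xylose where the deletion strain struggles, the construct supplies enough XYR1 activity, whatever share of the protein is eventually cleaved.

**3. How should the result be judged?**

The ordinary growth comparison is sufficient. The glucose plates will expose any general growth defect, and independent transformants guard against an oddity of one clone. The laboratory should plate equal inocula and score the construct as restoring growth if the transformants consistently resemble the parent on xylose.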